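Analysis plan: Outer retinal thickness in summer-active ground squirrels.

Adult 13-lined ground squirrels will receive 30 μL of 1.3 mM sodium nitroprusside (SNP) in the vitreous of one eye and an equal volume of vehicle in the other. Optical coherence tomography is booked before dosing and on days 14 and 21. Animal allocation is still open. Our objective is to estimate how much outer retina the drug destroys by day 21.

We will randomize some squirrels to vehicle in both eyes and use them as the reference group. At this dose, SNP can also damage a treated animal's vehicle eye, shrinking or erasing the difference between sides.

Every eye will be scored as 1 − day 21 thickness/predose thickness. The primary estimate will be the mean score of SNP eyes minus that of reference animals, whose two eyes will first be averaged. Because evidence on opposite-eye injury is sparse, fellow eyes will be analyzed identically as a secondary outcome, with no fixed correction applied.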